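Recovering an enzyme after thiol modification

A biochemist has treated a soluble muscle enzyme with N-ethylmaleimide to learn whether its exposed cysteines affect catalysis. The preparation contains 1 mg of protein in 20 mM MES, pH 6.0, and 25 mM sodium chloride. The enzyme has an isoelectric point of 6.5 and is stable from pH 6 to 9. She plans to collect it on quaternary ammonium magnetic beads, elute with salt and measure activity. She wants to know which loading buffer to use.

The loading buffer should have a higher pH, as conventional charge reasoning suggests. At pH 6.0 the enzyme is slightly positive, like the beads, and is likely to bind poorly.

There is a similar-looking situation in which this argument fails. In SP3 cleanup, a large addition of ethanol deposits detergent-denatured proteins on carboxylate beads, apparently by aggregation. Like charges do little to prevent it, and a pH 6.0 lysate needs no adjustment. The present enzyme, however, remains folded in an aqueous buffer throughout. Its capture depends on electrostatic attraction, so the normal rules of anion exchange apply.

1. Pass the sample through a desalting column into 20 mM Tris, pH 8.0. This is the decisive step, because it places the enzyme well above its isoelectric point and makes it negative. It also removes leftover N-ethylmaleimide, which reacts less selectively at alkaline pH.
2. Equilibrate the beads in that buffer, using enough to bind more than 1 mg according to the supplier's stated capacity. Keep salt low, since its ions compete for binding sites.
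3. Combine sample and beads, and rotate gently for about 15 minutes. Apply the magnet and retain the unbound liquid.
4. Wash twice with loading buffer to clear loosely held material.
5. Elute with successive portions of loading buffer containing 0.1, 0.25 and 0.5 M sodium chloride, collecting each separately.
6. Determine protein in every fraction. For each, concentration multiplied by volume and divided by the starting mass gives its share of the input.
7. Compare activity per milligram with that of untreated enzyme carried through the same steps, matching the salt content in the assays.

An isoelectric point is only a guide, because charge is unevenly spread over a protein's surface. If much enzyme remains unbound, check the salt level and bead capacity, then test a small portion at pH 8.5.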